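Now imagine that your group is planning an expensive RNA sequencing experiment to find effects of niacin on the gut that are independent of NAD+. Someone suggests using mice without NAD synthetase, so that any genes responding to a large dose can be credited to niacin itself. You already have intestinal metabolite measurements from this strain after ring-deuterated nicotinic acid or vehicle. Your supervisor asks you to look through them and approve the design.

Check whether total NAD+ rises before you approve anything. Take absolute amounts per gram, subtract the vehicle mean from the dosed mean, and calculate confidence intervals for both total and unlabeled NAD+.

Why isn't missing deuterium enough? Because BST1 can give nicotinic acid riboside a new, unlabeled nicotinamide base, and that product reaches NAD+ without the synthetase. An unlabeled gain, alongside more labeled nicotinic acid riboside and unlabeled nicotinamide riboside, suggests this detour. Evidence for it remains limited, so let your measurements decide. If the pool grows, your supposedly independent genes may be responding to NAD+.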